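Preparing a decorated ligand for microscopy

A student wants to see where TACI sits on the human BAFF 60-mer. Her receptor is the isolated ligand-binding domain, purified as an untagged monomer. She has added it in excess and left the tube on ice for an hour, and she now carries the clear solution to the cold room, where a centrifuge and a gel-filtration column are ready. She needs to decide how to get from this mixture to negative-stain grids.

The choice depends on the receptor and on how the mixture behaves. When BAFF 60-mer is combined with excess atacicept, a bivalent TACI-Fc fusion, almost all the complex can come out of solution on ice. Loading the supernatant then recovers only free receptor. In that case one saves the pellet, dissolves it at room temperature and runs the column at room temperature as well.

This student's receptor is a monomer, so it cannot bridge two particles. Her mixture is also clear after an hour on ice, so there is no precipitate to recover. The ordinary cold procedure is appropriate.

She should spin at 4°C to remove stray debris, load the supernatant and collect the early peak, ahead of the small unbound domain. SDS-PAGE will show whether the receptor traveled with BAFF, which elution position alone cannot establish. She can then dilute to about 20 µg/ml, stain with 2% uranyl formate and compare the images with undecorated BAFF. Bare particles are about 220 Å wide, and so small a receptor will change their outline only slightly.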